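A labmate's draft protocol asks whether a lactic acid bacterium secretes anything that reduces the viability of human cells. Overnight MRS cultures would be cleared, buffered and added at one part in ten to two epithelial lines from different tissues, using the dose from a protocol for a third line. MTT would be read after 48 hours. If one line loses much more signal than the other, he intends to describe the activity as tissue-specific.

The usual first move is to keep the dose, add wells with 10% sterile MRS, and express everything relative to them. Those wells are needed, but they only show whether the broth does harm. If it has already removed most of one line's signal, the ratio compares two damaged cultures and cannot fairly be set beside a ratio from healthy cells.

That risk is substantial. Plain MRS halves the BEAS-2B signal at roughly 3% within a day. H69 withstands about ten times more, yet still loses around a third of its signal in 10% broth over two days. Broth alone can thus produce the very pattern he would call tissue-specific, and a third line's dose says little about either of his.

The protocol should begin with uninoculated MRS at the supernatant's pH, serially halved from 40% until it falls below 0.1%. Both lines should receive this series for 48 hours in their experimental media, with untreated wells and cell-free blanks. For each, he should record the greatest concentration at which the blank-corrected signal stays at about 90% of untreated.

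If both lines pass at 10%, he can keep his dose and the matched control. Otherwise, a much weaker series may rescue the experiment: seven twofold concentrations from 4% to 0.0625%, with supernatant and broth in adjacent wells. He should normalise only where the broth passes and compare the lines only where it passes in both.

Should he need more of the vesicle or large-molecule fraction, he can retain it on a 10 kDa filter and dilute it in RPMI-1640 rather than MRS. This discards small molecules and removes only part of the toxicity, so the new preparation must be retested.

I would return the draft with the broth titration added as its first experiment and the dose left open until that is done.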